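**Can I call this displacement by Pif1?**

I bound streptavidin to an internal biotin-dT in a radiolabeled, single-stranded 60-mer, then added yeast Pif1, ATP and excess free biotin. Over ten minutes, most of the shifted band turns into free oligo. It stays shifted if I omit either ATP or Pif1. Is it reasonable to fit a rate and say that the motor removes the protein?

Most people would plot the fraction still shifted against time and fit a decay, and that is right here. Divide the shifted signal by shifted plus free signal in each lane. Fit f(t) = A exp(−kt) + C, inspect the residuals, and show both omission controls on the same plot.

Spontaneous loss becomes a concern when standard internal biotin-dT lies within duplex DNA. Streptavidin dissociates appreciably there, so a helicase can get credit for removing something that fell off. Such substrates call for traptavidin or a PEG4 spacer. Your oligo is single-stranded, where streptavidin stays bound, as your controls confirm. Keep your reagents.

You can keep your mixing order too. Adding the enzyme first matters when reduced unwinding of a short fork might reflect poor loading, but you are asking whether removal happens, and most of your substrate reacts. The free biotin prevents released streptavidin from rebinding, so the band conversion supports ATP-dependent displacement. Report k as an observed rate at your Pif1 concentration, since it includes binding as well as removal.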